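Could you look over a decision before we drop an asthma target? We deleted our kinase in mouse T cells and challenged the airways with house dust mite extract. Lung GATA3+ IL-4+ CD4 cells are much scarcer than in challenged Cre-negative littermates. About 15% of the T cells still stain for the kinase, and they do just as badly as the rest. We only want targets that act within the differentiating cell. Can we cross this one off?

Keep it on the list. Developing Th2 cells supply one another with IL-4, so disabling 85% of them could leave the intact remainder without enough signal. Your kinase-positive cells lag behind the littermates' cells, which makes their resemblance to deleted cells inconclusive.

Let mixed bone marrow chimeras decide. Give irradiated CD45.1 hosts equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow, and make a control-only group too. The competent fraction is one minus the product of mutant share and deletion efficiency, so yours should rise to nearly 60%.

After at least eight weeks, challenge with mite extract. Gate live single CD4 T cells, exclude host cells, separate the donors, and use your kinase stain to identify truly deleted cells. Confirm that control donor cells respond about as well as in the control-only group, and repeat with less mutant marrow if they do not. Then compare GATA3+ IL-4+ frequencies between donors, paired by mouse.

A persistent mutant deficit meets your criterion. If both donors respond normally, the original defect was probably environmental.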